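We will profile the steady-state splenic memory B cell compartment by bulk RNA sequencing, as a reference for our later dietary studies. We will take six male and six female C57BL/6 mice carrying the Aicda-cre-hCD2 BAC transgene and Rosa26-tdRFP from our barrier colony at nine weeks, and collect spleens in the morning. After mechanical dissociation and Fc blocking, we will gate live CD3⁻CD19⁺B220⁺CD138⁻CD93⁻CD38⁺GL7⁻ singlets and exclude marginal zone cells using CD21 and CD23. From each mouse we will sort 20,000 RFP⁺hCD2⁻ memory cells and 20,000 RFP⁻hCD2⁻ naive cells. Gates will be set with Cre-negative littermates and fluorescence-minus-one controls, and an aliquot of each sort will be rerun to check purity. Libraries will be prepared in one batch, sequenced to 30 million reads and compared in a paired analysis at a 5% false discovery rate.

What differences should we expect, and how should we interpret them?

Genuine memory cells should resemble naive cells overall, with more Cd80, Pdcd1lg2, Nt5e, Zbtb32 and switched immunoglobulin transcripts, and less Ighd and Fcer2a. How clearly you see this depends on what RFP marks in these mice.

The reporter records any past Cre expression, whether or not antigen caused it. Aicda can be expressed at low levels in developing B cells, and a brief pulse from the BAC transgene would label a cell permanently. Unimmunized nine-week-old barrier mice have little true memory, so even slight labeling of the much larger naive pool could supply most of your RFP⁺ cells. Nothing else in the gate separates them, since naive follicular cells are also CD38⁺GL7⁻CD93⁻hCD2⁻. I consider this a substantial risk, though laboratories report mixed results on such developmental labeling and I cannot predict the proportion. Cre-negative controls and purity reruns would look perfect either way, because the cells really are fluorescent.

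Other explanations for a misleading profile are less persuasive. Your gates deal with germinal center cells, plasma cells and marginal zone cells, pairing absorbs baseline sex and animal differences, and twelve pairs at this depth should give ample power. That power could, however, make a small memory minority produce a convincing list of significant genes. Modest fold changes would then reflect dilution, and a later dietary effect could simply be a shift in the mixture.

Before committing the cohort, stain two or three matched reporter mice and compare RFP frequency in CD93⁺ transitional and mature follicular cells, including CD73, CD80 and PD-L2 in the panel. If transitional cells are essentially unlabeled and the RFP⁺ gate is strongly enriched for those markers, proceed as written. Otherwise, require at least one of the three markers in the memory sort, accepting lower yields and a reference that describes only marker-positive memory cells.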